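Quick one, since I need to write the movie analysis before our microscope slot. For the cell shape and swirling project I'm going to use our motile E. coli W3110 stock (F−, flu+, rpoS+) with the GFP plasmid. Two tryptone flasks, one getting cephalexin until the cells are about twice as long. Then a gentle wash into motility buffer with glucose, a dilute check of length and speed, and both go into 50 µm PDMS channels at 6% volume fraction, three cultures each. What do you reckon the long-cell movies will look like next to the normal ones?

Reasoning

What would shape alone predict? Longer swimmers align more readily. At 6% volume fraction, I would expect swirls in both samples, perhaps larger ones with long cells.

Will they keep swimming? That density consumes oxygen quickly. But a 50 µm channel under permeable PDMS is easily resupplied, and glucose provides energy. I think short movies are reasonably safe. Does cephalexin spoil motility? At twice normal length it usually does not, and your dilute check would catch it.

What would that check miss? It cannot show what cells do to each other. Your stock is flu+, so it can make antigen 43, a surface adhesin that binds itself on neighbouring cells. At tens of billions of cells per millilitre, swimming produces constant collisions. Those contacts can stick. Small clumps may then recruit more cells by releasing attractants. Would a gentle wash prevent this? I doubt it, since the adhesin should stay on the surface.

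Would both samples clump equally? I can't assume so. Long cells offer more contact area, which could favour sticking. Antigen 43 is also phase variable, so the sticky fraction may differ among cultures. A velocity correlation length could then reflect clump size while looking like a shape effect on swirling.

My expectation is that both sets of movies will develop clumps within minutes to tens of minutes, with swimmers between them and weakened or patchy swirling. The long cells may form larger, more ragged clumps. I think aggregation is more likely than not, but I am less sure of that ranking. Write the analysis to measure and mask aggregates against time since concentration, before calculating flow. For a clean shape comparison, use a flu deletion derivative.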